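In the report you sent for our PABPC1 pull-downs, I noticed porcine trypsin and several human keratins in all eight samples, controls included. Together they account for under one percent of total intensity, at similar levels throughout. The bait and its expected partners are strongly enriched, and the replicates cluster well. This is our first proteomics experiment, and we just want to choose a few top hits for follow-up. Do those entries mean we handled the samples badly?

No, those entries are normal, and nothing you describe suggests poor handling. Porcine trypsin is the enzyme added to digest your proteins, and it always cuts itself a little. Keratins come from skin, hair and dust, and appear in almost every proteomics experiment. They become a concern when they dominate the signal or differ sharply between samples. Yours are low and even, and the enriched bait, expected partners and clustered replicates all say the experiment worked.

You can go straight on to choosing hits:

1. Remove trypsin, keratins and other flagged contaminants from your working list, keeping the original file intact.

2. Keep proteins that are clearly enriched over the controls. At least fourfold enrichment with an adjusted p-value below 0.05 is a reasonable starting point.

3. Favour those with two or more unique peptides and measured values in all or nearly all PABPC1 replicates. Proteins absent from the controls can be excellent hits, but their fold changes may rest on imputed values, so don't rank on that number alone.

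4. Check your shortlist against the CRAPome database of common pull-down background. Treat it as a caution, because ribosomal and RNA-binding proteins appear there often and can still be real PABPC1 partners.

5. Pick three to five that fit your biological question and have good antibodies, then confirm them by IP and western blot from fresh lysate. A known partner such as eIF4G makes a useful positive control.

For that validation, split the lysate and treat half with nuclease, since many proteins accompany PABPC1 simply by sitting on the same mRNA. RNase I is a good choice because RNase A cuts poly(A) poorly. Hits that survive digestion are your best candidates for protein-mediated binding, while those that disappear probably depend on RNA and may still matter biologically.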